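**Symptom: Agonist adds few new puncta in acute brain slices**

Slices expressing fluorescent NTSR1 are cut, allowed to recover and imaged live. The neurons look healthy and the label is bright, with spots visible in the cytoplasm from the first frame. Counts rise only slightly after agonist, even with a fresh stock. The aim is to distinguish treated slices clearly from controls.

**Likely cause:** Peptide released by slicing may already have driven receptors off the surface. Extra agonist cannot restore that lost baseline.

**Remedy:** Recover and hold slices in 1 μM SR48692, a reversible antagonist, right up to imaging. Switch to warm, drug-free ACSF, capture a baseline and apply 10 μM PD149163. Carryover does not prevent a clear response at this dose, although it may skew low-dose responses or timing.

**Confirmation:** The cause is inferred and the evidence is limited, so compare starting counts and responses with and without pretreatment.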